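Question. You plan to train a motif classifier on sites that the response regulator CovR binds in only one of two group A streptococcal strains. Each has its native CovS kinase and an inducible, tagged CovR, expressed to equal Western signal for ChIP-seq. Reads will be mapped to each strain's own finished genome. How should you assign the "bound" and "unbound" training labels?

Model answer. Reference bias is no concern, since each strain has its own assembly. However, the design matches the quantity of a protein whose behaviour depends on a modification. Cells that modify it differently can bind identical DNA differently. CovR phosphorylation can differ about fivefold between group B streptococcal strains, and it may differ between yours despite equal abundance. Less phosphorylation can weaken promoter peaks while adding peaks elsewhere, so either strain could supply false "unbound" labels, and the classifier would learn irrelevant sequence differences.

Laboratories report mixed results, so test for this before labelling. Run replicated ChIP-seq on both strains at a low inducer dose and one about fourfold higher, measuring phosphorylation on Phos-tag gels at each. With identical thresholds, label a site shared if it passes in each strain at either dose. Compare enrichment site by site, separating promoters from other positions, since peak totals don't measure activity. Withhold the "unbound" label wherever weak signal rises with induction or the measured phosphorylation could explain the absence.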